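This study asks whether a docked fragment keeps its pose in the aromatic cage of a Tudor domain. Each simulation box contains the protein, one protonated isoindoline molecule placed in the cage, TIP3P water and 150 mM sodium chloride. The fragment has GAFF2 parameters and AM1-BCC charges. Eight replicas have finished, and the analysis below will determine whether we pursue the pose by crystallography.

The usual approach is to follow ligand RMSD and contacts under the unmodified force field. That force field has a weakness when isoindoline is used as a cosolvent near 1 M: the cations can stack on each other and mix unevenly, so a repulsive site is added at their ring centres. Our box holds a single copy, which has no second probe to stack with. The ordinary analysis is appropriate, and no added site is needed.

We will align each trajectory on the protein backbone, discard the initial relaxation and calculate the fragment's symmetry-corrected heavy-atom RMSD from the docked pose. We will also track the distances from its nitrogen to the cage rings, its hydrogen bonds and the width of the cage. Stacking against those rings will be recorded as part of binding.

Results will be reported separately for each replica, including any departures from the pocket. Consistently retained contacts will justify a crystal soak, although they will not establish affinity.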